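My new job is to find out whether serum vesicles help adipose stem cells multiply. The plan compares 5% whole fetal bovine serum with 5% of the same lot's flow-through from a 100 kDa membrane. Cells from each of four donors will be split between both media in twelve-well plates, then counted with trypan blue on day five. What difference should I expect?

People will ask about donor variability, but every donor appears in both arms and serves as its own control.

What bothers me is that this is a subtraction experiment with a blunt tool. I can credit an effect to a missing component only if nothing else important went missing with it, and a physical separation takes everything that behaves similarly.

We mean to subtract vesicles, but that membrane also withholds close to 90% of serum protein and around half the TGFβ activity. I therefore expect fewer cells in the flow-through, quite possibly with normal dye exclusion. It would be tempting to write that healthy cells need serum vesicles to divide, when a shortage of growth factors could produce the same picture.

Ultrafiltration at 100 kDa depletes serum too broadly to answer this question. Precipitation with 10% PEG removes a similar share of particles while sparing about four times as much protein. Growth at 5% appears to survive that treatment, though support comes from only one laboratory, so I expect the gap to narrow or close.

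I'll prepare that arm from 40 mL of serum and 10 mL of sterile 50% w/v PEG 6000. After a night at 4°C and 30 minutes at 1,500 × g, I'll sterile-filter the supernatant. Used at 5%, it supplies 4% original serum and up to 0.5% PEG, so I'll compare its cell counts with those in 4% whole serum, with and without 0.5% PEG.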